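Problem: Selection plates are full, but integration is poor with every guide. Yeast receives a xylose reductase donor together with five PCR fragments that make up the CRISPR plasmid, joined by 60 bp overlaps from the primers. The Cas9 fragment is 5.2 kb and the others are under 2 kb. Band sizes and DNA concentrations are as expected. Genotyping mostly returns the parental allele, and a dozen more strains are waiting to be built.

Suspect that the Cas9 fragment is missing terminal sequence. Routine gels cannot resolve so small a loss, and cells survive selection by joining the marker and origin without it.

To check, purify and dilute all five fragments, then re-amplify each with 20-mers placed flush with its intended ends. Do not substitute the tailed primers, because they make damaged fragments pass. Include a template-free control and an assembled plasmid if you have one. A fragment that fails while the plasmid works is suspect. If both fail, troubleshoot the PCR.

The main fix is a change of polymerase, even at some expense in accuracy. Try PrimeSTAR GXL on the original template before redesigning anything, and repeat the check. Use about 50 fmol of each passing fragment and 500–1000 ng of donor.

Measure success as edited colonies over all colonies scored. Roughly a fifth to a half may remain unedited, depending on locus. Test every plasmid junction in those, and remake any piece whose flanking junctions are repeatedly absent. The supporting evidence is sparse, so let your own results choose the enzyme. Sequence plasmids intended for reuse.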